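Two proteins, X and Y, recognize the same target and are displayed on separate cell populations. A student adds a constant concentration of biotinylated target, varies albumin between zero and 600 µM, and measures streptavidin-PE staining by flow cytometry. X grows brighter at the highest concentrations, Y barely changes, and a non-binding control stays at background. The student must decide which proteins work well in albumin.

**1. What would be wrong with quickly concluding that X gains affinity and Y is unaffected?**

Both claims assume a horizontal baseline. Near-physiological albumin can raise staining specifically on cells that bind target, which a non-binder cannot reveal. X may merely retain binding, while Y may be losing enough to cancel the rise.

**2. Which addition would distinguish these possibilities?**

At every albumin concentration, test an unrelated reference that binds this target but not albumin. Keep the negative and verify that the display tag does not bind albumin. A rise shared with the reference points to an assay effect. The effect has been little studied, so this curve also establishes whether it occurs here.

**3. How should the curves be compared?**

Subtract background, divide by display level, and divide each result by that protein's zero-albumin value to obtain R. Then calculate Q = R(candidate)/R(reference). Values near one indicate comparable tolerance, and clearly lower values suggest competition. Q is unvalidated and presumes equal proportional enhancement, so match target occupancy where possible and confirm with another reference.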